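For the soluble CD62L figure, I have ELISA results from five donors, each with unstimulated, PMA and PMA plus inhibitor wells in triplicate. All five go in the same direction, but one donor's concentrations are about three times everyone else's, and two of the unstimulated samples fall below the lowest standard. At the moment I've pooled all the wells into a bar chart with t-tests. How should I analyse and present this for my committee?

Treat the donor as your replicate, so n is five. Pooling wells overstates your evidence, so average each triplicate and plot five points per condition, joined by donor, on a log axis. Keep the high donor, since pairing and logs handle that difference well.

Run two paired t-tests on the log concentrations, PMA versus unstimulated and PMA plus inhibitor versus PMA, with Holm correction. Report each as a geometric mean fold change with its 95% confidence interval. Repeated-measures ANOVA on the logs is fine if your committee expects an overall test. Avoid Wilcoxon here, because five pairs can never give a two-sided p below 0.0625.

For the two low samples, rerun leftover supernatant less diluted if possible. Otherwise, plot them as open symbols on a dotted line marking the quantification limit, corrected for dilution. Use that limit in the analysis, which understates the PMA increase, and check that using half the limit gives the same conclusion. The inhibitor comparison is unaffected. If inhibition is your main message, add a panel showing each donor's inhibitor value as a percentage of their PMA value.

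State the substitution in the legend, along with "five donors, each point the mean of three wells". When presenting, lead with the effect size and the fact that all five donors responded in the same direction.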